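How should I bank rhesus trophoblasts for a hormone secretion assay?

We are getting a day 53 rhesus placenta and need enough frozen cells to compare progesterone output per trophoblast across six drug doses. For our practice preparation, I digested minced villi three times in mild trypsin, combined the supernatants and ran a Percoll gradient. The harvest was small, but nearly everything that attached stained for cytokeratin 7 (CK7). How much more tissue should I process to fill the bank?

Before scaling up, keep digesting the tissue you have been throwing away. At this stage, rhesus villi can release most of their useful trophoblasts in rounds 4–8. The first three tend to give debris and a few cells that attach and freeze poorly.

Your stain could hide this. Around half of the early cells may carry vimentin as well as CK7. Their identity is unknown, so counting them as trophoblasts would make your output per cell hard to interpret.

Digest minced, washed villi at 37 °C:

1. Give them 10 minutes in 0.1% trypsin, then 10 minutes in 0.2%, both without agitation.
2. Run a third round in 0.2% for 30 minutes with agitation. Keep these three harvests out of the bank.
3. Repeat the third round five more times. After each, let the tissue settle, collect the supernatant and add serum to 10%.
4. Pellet and pool rounds 4–8, then filter through gauze and nylon mesh.
5. Spin for 20 minutes on a 30%/65% Percoll step gradient and wash the interface cells.
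6. Plate a sample on collagen and freeze the rest in 10% DMSO. Process the early pool separately for comparison.
7. After 24 hours, stain both pools for CK7, vimentin and nuclei together, counting 100–200 cells per field.

Purity is 100 × (CK7-positive cells − double-positive cells) / total nuclei. Aim for at least 90%, then thaw a test vial and size the assay from the cells that attach.

People stop early for fear of stroma, but expect very few vimentin-only cells after Percoll and plating. Both steps may remove contaminants, so measure purity afresh if you skip either.

The evidence comes from one laboratory, and the best cutoff is unknown. With a new trypsin lot, assess all eight rounds separately for purity, yield, attachment and thaw recovery. Stop when yield falls or vimentin-only cells rise.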